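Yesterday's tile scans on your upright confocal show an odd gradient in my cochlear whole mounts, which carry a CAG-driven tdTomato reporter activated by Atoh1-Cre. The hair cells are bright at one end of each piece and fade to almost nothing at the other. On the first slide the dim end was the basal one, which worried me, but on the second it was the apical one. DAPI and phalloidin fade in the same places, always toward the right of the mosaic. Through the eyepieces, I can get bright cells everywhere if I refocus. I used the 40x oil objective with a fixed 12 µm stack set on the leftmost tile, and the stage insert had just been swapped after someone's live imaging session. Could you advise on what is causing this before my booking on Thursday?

Your slide is most likely tilted because the swapped insert isn't seated flat, so the hair cells drift out of your fixed stack as the stage moves right. All three channels fade together, the fade follows the stage direction, and refocusing restores it, so your reporter and staining are fine. Just half a degree shifts focus by almost 9 µm per millimetre.

On Thursday, I'd work through it in this order:

1. Reseat the insert. Check that it's the correct one, with no debris underneath or corner riding on a spring clip, and that any levelling screws haven't been altered.
2. Make sure the slide lies flat, with no nail varnish, dried mountant or label resting on the holder.
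3. Focus on the coverslip surface at the left and right ends of a piece and note the z difference, then rotate the slide 180° and repeat. If the slope keeps its direction on the stage, it's the insert or stage. If it reverses, the mount is wedged, which is less likely with two slides fading the same way. Remount in that case, with a thin spacer on both sides.
4. Level the insert until a plain slide stays within a couple of microns over that distance. Ask the facility staff to do this if it isn't user adjustable, ideally before your slot.
5. Set the stack limits after checking both ends and the middle of each piece. Whole mounts are never quite flat, so 12 µm is tight anyway, and 25 to 40 µm is a safer start. A quick DAPI-only scan will confirm coverage.

If the tilt persists, use a focus map with points along the hair cell rows, or image overlapping fields with individual z ranges.

Keep the slides dark at 4°C and rescan them. Don't use yesterday's mosaics for counts or intensities, since shading correction can't recover cells that were outside the stack.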